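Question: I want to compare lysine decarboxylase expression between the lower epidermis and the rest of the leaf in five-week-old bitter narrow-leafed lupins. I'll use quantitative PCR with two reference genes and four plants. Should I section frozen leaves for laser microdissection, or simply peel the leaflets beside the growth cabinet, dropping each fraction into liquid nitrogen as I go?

Best answer: You'd be judging a tissue after removing it from its organ, which can mislead if it has time to change. Lupin peels kept in medium lose nearly all their alkaloids over several hours, for reasons still unknown, and so can look unproductive. That is why tracer experiments feed the whole leaf through its petiole and leave peeling until harvest.

The trouble requires a period of incubation in isolation, though, and your fractions go from plant to nitrogen in moments. Their transcripts will represent the leaf they came from. Fresh peels work well for this measurement in this species, and microdissection is the fallback for epidermis that won't come away.

Go ahead and peel. Freeze the two fractions separately, extract the RNA and compare normalized expression within each plant as usual.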